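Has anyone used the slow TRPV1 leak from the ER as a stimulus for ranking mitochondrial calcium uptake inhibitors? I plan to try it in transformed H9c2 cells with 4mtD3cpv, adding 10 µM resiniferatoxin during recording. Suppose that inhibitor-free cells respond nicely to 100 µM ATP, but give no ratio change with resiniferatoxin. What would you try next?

Best answer: Most people would suspect a faulty construct, but an ATP response would show that yours works.

It wouldn't show how small a change you can see. A modest inflow working against active removal raises a concentration very little, and a perfectly healthy probe can overlook it. Your leak competes with ER reuptake, so matrix calcium probably stays near the foot of the sensor's binding curve. You could abandon a working stimulus, or find all your inhibitors indistinguishable.

Switch to mito-R-GECO1. In these cells it picks up the leak that 4mtD3cpv misses, probably in part because it binds calcium more tightly. Keep the 10 µM dose, and confirm release with an ER sensor, as cytosolic Fura-2 barely registers it. Don't try a longer incubation, because by 30 minutes matrix calcium is lowered. Take frames every 5 seconds over the first several minutes, check matrix pH, and establish a reproducible rise over vehicle before ranking any compounds.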